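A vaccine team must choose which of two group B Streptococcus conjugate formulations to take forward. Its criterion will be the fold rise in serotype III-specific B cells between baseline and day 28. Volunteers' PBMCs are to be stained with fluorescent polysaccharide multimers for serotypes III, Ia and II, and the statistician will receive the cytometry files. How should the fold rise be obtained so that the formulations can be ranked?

A ratio inherits whatever is in its two counts, so begin with what makes a B cell positive.

A cell may bind serotype III through its antigen receptor. But these capsules carry sialic acid, and a substantial group of human blood B cells binds several serotypes, partly owing to Siglecs, Siglec-9 above all. Those cells survive lineage gating and take up both colours of a dual-labelled probe.

Let S be the frequency of cells binding III alone, and X the frequency binding III together with another serotype. An ordinary double-positive gate measures S + X, so the apparent rise is

(S₂₈ + X₂₈) / (S₀ + X₀),

whereas the quantity wanted is S₂₈ / S₀.

The X terms do not cancel. If X stays constant, it pulls the ratio towards one, most strongly when baseline cells are rare. As a matter of arithmetic, a constant X equal to S₀ turns a fivefold rise into a threefold one. If X differs between groups or visits, the ranking itself can change. It must therefore be removed from each sample before dividing, which leads to this procedure.

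1. Reserve a different fluorochrome pair for each serotype.
2. Perform Fc blocking and surface staining, and then apply 10 µg/mL anti-Siglec-9 in FACS buffer. This lowers X, though not dependably to zero.
3. Stain on ice for 30 minutes with multimers at 2.5 µg/mL.
4. Obtain S as the fraction of B cells with both III colours and no Ia or II colour. This is the step that takes X out of the ratio.
5. Keep multi-serotype frequencies as a separate output for each visit.

Because step 4 excludes X anyway, step 2 need not alter S. To see whether it does, first process one sample as unblocked, isotype-treated (10 µg/mL) and blocked aliquots. A change unique to the blocked aliquot supports an effect of Siglec-9, while one shared with the isotype suggests a non-specific effect.

Treat both visits identically, calculate S₂₈ / S₀ for each volunteer, and rank the formulations on the geometric means of those ratios.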